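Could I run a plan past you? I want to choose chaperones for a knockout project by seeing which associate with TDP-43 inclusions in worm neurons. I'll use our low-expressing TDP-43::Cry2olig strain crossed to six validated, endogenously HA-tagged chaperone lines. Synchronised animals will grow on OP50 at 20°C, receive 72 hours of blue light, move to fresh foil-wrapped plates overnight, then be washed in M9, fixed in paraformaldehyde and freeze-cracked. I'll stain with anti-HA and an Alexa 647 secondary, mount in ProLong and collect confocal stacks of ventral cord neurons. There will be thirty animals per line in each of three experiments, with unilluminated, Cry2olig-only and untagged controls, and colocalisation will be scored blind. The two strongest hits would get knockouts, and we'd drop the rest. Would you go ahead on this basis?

The comparison depends on what is still in the neurons at fixation, so I want to follow the inclusions through the schedule. Cry2olig relaxes within minutes of the light going off, and its clusters disperse with a half-life of very roughly twenty to thirty minutes. Overnight under foil is perhaps sixteen hours, or more than thirty half-lives. Even if dispersal were five times slower in worms at 20°C, only around one percent of the reversible material would remain.

Could 72 hours of illumination make the inclusions independent of light? It might, because TDP-43 can mature into stable assemblies through its own interactions. However, that conversion depends on concentration, this strain expresses little protein, and nothing stated shows that its inclusions persist. Chaperones also commonly exchange within seconds to minutes, and they would have all night to clear their substrates and leave. You could therefore score mostly diffuse protein or an unrepresentative residue, and discard the very chaperones that dismantled inclusions best. The unilluminated and Cry2olig-only controls would not recover those lost associations.

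Other concerns seem weaker to me. Ventral cord cell bodies are only a few micrometres across, so abundant chaperones could overlap inclusions by chance, but confocal resolution of roughly a quarter of a micrometre laterally should reveal clear enrichment. The Cry2olig-only animals address binding to the light sensor and stress from prolonged illumination. Untagged animals reveal antibody background, and far-red detection avoids most worm autofluorescence. Antibodies may penetrate dense cores poorly, but should still reach chaperones at their surfaces.

I am fairly confident that the dark interval risks a misleading ranking, although I cannot say how many inclusions would survive it. I would make one change before choosing knockouts: omit the overnight step and fix directly at the end of illumination, keeping the blue light on through the washes and initial fixation. The resulting hits would be candidates associated with light-induced inclusions, whose importance your knockouts can then test.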